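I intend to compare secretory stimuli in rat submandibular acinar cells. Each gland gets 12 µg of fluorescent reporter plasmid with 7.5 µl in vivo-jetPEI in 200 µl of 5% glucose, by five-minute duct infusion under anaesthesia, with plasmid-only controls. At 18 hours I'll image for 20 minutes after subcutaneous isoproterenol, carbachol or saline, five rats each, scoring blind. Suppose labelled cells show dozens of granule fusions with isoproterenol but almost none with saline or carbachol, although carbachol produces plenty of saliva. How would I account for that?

Saliva volume and granule fusion measure different outputs of an acinar cell. Muscarinic stimulation raises cytosolic calcium, opening chloride and potassium channels so that salt and then water enter the lumen. This requires no granule fusion. Beta-adrenergic stimulation raises cyclic AMP and activates protein kinase A, the main trigger for granule exocytosis in rat submandibular acini.

One possible complication is that polyethylenimine or the infusion itself discharges granules, leaving too little time for full replacement by 18 hours. To explain the carbachol result, however, depletion would have to leave labelled cells with almost nothing to release. Identically transfected cells show dozens of fusions with isoproterenol, so a substantial releasable pool is present, and the quiet saline group argues against continuing discharge. Partial depletion could lower the absolute counts, but would not plausibly create this contrast.

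A second possibility is that the saliva comes from the untransfected majority while labelled cells have lost their response to carbachol. Saliva does establish effective dosing only at the gland level. Yet transfection would have to disable muscarinic signalling almost completely while sparing beta-adrenergic signalling and the fusion machinery. Nothing here suggests such selective damage, and normal physiology already predicts the observation.

The likeliest account is therefore the ordinary division between protein and fluid secretion in this gland. Isoproterenol drives granule exocytosis through cyclic AMP, giving a small volume of protein-rich saliva, whereas carbachol drives abundant watery secretion through calcium-dependent ion transport, with little fusion of the large granules. Saline shows the low resting rate. The conclusion applies to the granules imaged, at these doses and over these 20 minutes, and the comparison can proceed as planned.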